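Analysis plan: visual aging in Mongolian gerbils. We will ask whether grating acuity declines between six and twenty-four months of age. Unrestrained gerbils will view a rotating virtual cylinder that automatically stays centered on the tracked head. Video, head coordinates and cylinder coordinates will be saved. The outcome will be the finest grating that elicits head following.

Before collecting thresholds, we will low-pass filter the cylinder's center with a running mean. Immediate updates could disturb behavior: mice on one such system appear agitated by quick shifts and sometimes react in ways that trigger more. The shifts themselves probably provoke this, although tracker glitches remain possible. For gerbils, we will check live pilot sessions for alternating shifts and jerks, extending the window until none persist. Twenty frames is one candidate. Stripe rotation and scoring angles will bypass this filter. The shortest adequate window will then be locked for both ages.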